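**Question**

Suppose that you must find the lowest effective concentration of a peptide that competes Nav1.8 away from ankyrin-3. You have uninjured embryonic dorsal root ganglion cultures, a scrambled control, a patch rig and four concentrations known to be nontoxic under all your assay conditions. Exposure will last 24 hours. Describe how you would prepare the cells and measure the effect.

**Model answer**

Dying cells could imitate inhibition, but these concentrations are nontoxic.

The real difficulty is that the system starts under little strain, when removing a supporting component may change nothing. Depleting the export protein SEC23A, for instance, clearly slows transport only in cells making plenty of cargo, probably because a relative handles smaller loads.

Resting neurons are the lightly loaded case. They would give a flat concentration curve and falsely suggest that every dose was too low, because disrupting ankyrin-3 binding decreases conductance only in sensitized or injured cells.

I would therefore follow each pretreatment with 250 µM 8-Br-cAMP for 30 minutes at 37°C, and record immediately in 500 nM tetrodotoxin. After verifying that stimulation raises scramble conductance, I would report the lowest concentration giving a clear reduction against stimulated scramble, allowing for culture and multiple comparisons.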